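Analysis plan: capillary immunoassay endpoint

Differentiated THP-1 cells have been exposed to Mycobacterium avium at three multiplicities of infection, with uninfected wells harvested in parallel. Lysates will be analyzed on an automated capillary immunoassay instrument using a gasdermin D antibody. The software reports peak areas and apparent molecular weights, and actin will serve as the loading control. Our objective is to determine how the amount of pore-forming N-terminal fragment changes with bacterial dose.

Every run will include lysate from THP-1 macrophages given LPS (100 ng/mL, four hours) and then nigericin (20 µM, 30 minutes). Only the peak migrating with this control's fragment will be integrated and normalized to actin. A size window is insufficient because infection can produce two antibody-reactive fragments 1–2 kDa apart, only one matching the pore-forming species. Evidence for this is sparse and comes from gels, so we will check representative lysates on a well-resolved blot with the same control. If the capillaries merge bands that the blot separates, we will quantify by blot.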